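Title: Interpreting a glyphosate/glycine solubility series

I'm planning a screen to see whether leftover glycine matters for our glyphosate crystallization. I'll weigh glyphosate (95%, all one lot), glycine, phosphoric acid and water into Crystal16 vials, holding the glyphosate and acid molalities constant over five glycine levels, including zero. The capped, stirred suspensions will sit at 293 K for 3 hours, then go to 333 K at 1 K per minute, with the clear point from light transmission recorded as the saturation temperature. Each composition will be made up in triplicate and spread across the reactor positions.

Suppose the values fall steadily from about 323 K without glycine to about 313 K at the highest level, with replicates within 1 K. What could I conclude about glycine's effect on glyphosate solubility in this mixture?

Each vial holds the same amount of glyphosate per mass of water, and nothing is filtered or transferred. The caps limit evaporation, and glyphosate is stable under these mild conditions, so it essentially stays either as crystals or in solution. The 5% impurity affects absolute values but is common to every vial. Glycine is very soluble and should dissolve during the hold, leaving glyphosate as the likely last solid to disappear.

During heating, dissolution can lag and push the clear point too high, while the optics can miss the last few crystals and place it too low. At 1 K per minute, a net error of roughly a few kelvin is plausible. To explain your trend, though, that error would have to change steadily by 10 K across the series, equivalent to ten minutes of dissolution time. With the same powder, loading and stirring, that is unlikely. Tight replicates do not exclude a shared bias, but such a bias would leave the trend intact.

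Once dissolved, glyphosate is distributed among protonation states. Glycine takes up protons, so constant phosphoric acid molality does not mean constant pH, and a shift toward the glyphosate anion could draw more solid into solution. That could account for much of the effect, but it would still be a real solubility increase caused by adding glycine. It only limits claims about a specific interaction between the two molecules.

You could conclude that glycine increases glyphosate solubility in this mixture over the range tested, lowering the saturation temperature at your loading by about 10 K. Leftover glycine at those levels therefore matters: expect less supersaturation at a given temperature and probably more glyphosate left in the mother liquor at the same endpoint. To put a number on the yield loss, assay the equilibrated liquor at your final crystallization temperature with and without glycine.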